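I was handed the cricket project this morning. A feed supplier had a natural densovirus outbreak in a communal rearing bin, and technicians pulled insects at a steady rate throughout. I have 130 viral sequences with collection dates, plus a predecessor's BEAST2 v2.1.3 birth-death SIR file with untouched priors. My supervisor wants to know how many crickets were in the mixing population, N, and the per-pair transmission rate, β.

I could just rerun the file, but I would risk an N about fivefold too big and a β about tenfold too small. Convergence would not warn me. I will use it for removal and sampling, where it does best, and get N and β by approximate Bayesian computation on tree shapes.

First I need a bifurcating maximum-likelihood tree, rooted and timed from the dates. Each proposal needs ten simulated trees, randomly cut to 130 tips. I will ladderize them all and normalize branches by each tree's mean.

Imbalance statistics would lose too much information, so my similarity K will sum Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over cross-tree node pairs. Here d² is the total squared child-branch discrepancy, and tips or mismatched children get zero. My score k is the average K(A,B)/√[K(A,A)K(B,B)].

Flat priors and symmetric moves let me accept with probability min(1, exp[2(k_new − k_old)/τ]), cooling over 10,000 steps as τ = 0.01 + 0.01·exp(−0.0025t).

Will this hold for crickets? The evidence is narrow and other labs report mixed outcomes, so I will benchmark both routes on simulated alignments.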